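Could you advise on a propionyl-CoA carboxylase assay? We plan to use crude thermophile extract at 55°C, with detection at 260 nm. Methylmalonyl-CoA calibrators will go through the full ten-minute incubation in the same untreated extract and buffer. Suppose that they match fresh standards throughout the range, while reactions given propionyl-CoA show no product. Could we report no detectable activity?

Whenever a product has to sit in lysate, I ask whether it could have been made and then lost. Hot crude extracts can hydrolyze methylmalonyl-CoA ahead of its accumulation, with no help from the downstream pathway. In those extracts, the first thing to seek is [¹³C]methylmalonate formed from [¹³C]bicarbonate.

That explanation requires the thioester to be short-lived under your conditions. Your calibrators would have faced the same extract, heat and time and come through intact, and enzyme-made product would do likewise.

Direct chromatography is therefore adequate. Report no detectable activity in this extract under these assay conditions, and state your detection limit.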